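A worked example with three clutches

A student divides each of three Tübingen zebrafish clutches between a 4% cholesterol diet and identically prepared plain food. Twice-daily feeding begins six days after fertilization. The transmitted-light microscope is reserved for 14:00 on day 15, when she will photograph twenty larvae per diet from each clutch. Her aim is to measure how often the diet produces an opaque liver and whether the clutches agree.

Her most consequential decision is when to stop feeding. Counting back two days, she should serve the last meal at noon on day 13 and transfer every group to food-free water at 14:00. Nothing is fed thereafter. Stopping on day 14 would be barely better than feeding throughout, leaving perhaps one responder in four looking normal. By 48 hours, nearly all should be visible.

On day 15, she anesthetizes the larvae and holds lighting, exposure and white balance constant across clutches. For each fish, she records a visual score and computes mean liver gray value ÷ mean neighboring muscle gray value. Light-scattering fat droplets lower this quotient.

Plain-fed siblings undergo the same fast and should stay clear; otherwise, starvation may be responsible. Oil Red O staining of a few larvae checks that the opacity reflects lipid. Since the timing has only limited support, she also tracks spare larvae in separate wells at 0, 24 and 48 hours. She reports each clutch's frequency of fasting-associated steatosis, specifying the two-day fast.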